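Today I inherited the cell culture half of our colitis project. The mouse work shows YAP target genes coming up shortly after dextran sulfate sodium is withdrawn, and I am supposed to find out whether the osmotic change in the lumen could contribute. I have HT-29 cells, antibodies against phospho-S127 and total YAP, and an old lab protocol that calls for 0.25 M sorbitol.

How big is the change I am imitating? It is only around 100 mOsm/kg, which means 0.1 M sorbitol. That should reduce YAP phosphorylation through OXSR1, apparently with no need for NLK, and increase CTGF and CYR61. Our protocol falls in the range, 0.2 M and up, that pushes phosphorylation the other way. I'll add 222 µL of 1 M sorbitol in medium to 2 mL and lyse at 20 minutes. Other groups' findings are inconsistent, so I'll also run 0, 0.05, 0.2 and 0.4 M to see whether my cells really reverse.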